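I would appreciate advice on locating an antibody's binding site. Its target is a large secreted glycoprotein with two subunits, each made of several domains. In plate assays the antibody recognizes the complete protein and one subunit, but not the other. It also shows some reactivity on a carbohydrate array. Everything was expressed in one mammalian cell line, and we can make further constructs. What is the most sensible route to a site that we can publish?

Each of your signals comes from a separately made molecule, which the cell folded and glycosylated in its own right. Moving a construct's ends may alter exposure or sugar processing. Neither explanation is proven, but a domain can bind well when its parent subunit does not, even from one cell line. A fragment can also bind through a glycan that is dispensable in the complete protein. Simply following your positive subunit risks both errors.

First, obtain the individual domains of both subunits, buying stock versions where possible. Assay them beside the subunits and complete protein. Hidden positives are documented for only a few antibodies, so this panel is how you learn whether yours has one. Retain the native isotype, and aim for two controls with distinct epitopes per domain.

Second, establish whether sugars matter. Run untreated and mock-incubated antigen against a PNGase F digest and a denatured, reduced sample. Loss after digestion with survival after denaturation points to glycans. Partial digestion can leave some signal.

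Third, express the antigen in GnTI-deficient cells and verify that it is lighter. Poorer binding indicates dependence on processed glycans, whatever the array suggested.

Fourth, take each binding domain and eliminate all its N-linked sites one at a time, without skipping those bearing complex glycans. Score each titration as mutant area under the curve divided by wild-type area. A reduced score marks a possible contact, while a raised score may reflect lost shielding. Check the candidates' glycan classes against site-specific mass spectrometry.

Fifth, return to the complete soluble protein. Test the candidate mutations alone and together, plus a deletion of the region. Loss of binding with control epitopes elsewhere preserved supports your assignment. Retained binding means that the lead may be incidental or that other sites substitute for it.

Without that confirmation, publish it as an isolated-domain interaction with a probable glycan contact. Should every domain be negative, do the mapping in the complete protein.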